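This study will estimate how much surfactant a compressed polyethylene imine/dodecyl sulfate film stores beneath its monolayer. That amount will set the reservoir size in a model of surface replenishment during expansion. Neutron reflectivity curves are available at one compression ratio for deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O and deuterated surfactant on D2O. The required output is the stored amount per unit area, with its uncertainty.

Storage will be estimated per isotopic composition, because bilayer coverage near 40% in two contrasts can be undetectable with deuterated surfactant on D2O. Pooling could therefore bias the reservoir size.

We will simulate each contrast from zero coverage upward. Fits will share monolayer parameters, including bound polymer, and all thicknesses. Volume fractions of the bilayer and its attached polymer will vary by contrast, including zero, unless tying them fits comparably well.

A zero will mean no reservoir was resolved, since deuterated bilayer is nearly invisible on D2O. Repeat films and ellipsometry will check any difference before replenishment is modelled.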